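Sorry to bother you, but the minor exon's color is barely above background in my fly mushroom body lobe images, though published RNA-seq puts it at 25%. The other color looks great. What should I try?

My best bet is that the minor color is simply harder to detect, since 25% of transcripts can look like very little with a dimmer or slower-maturing protein. Immunostain it with an antibody that doesn't recognize the other fluorophore, using a far-red secondary, and image it sequentially with its own exposure. Include a brain without the reporter to define background.

Look at the cell bodies around the calyx too, where signal is often easier to measure. The lobes are axons, and reporters for mutually exclusive exons can favor the dominant exon more in terminals than in somata, even with freely diffusing fluorophores. The cause is unknown and it may not apply to Kenyon cells, so measure the ratio in both places and use the somata for comparison with RNA-seq.

The second possibility is that your neurons really use the exon less. Check whether the RNA-seq came from whole heads or Kenyon cells, and whether the age and subtypes match your driver. Third, the reporter may splice differently from the gene because it lacks distant intronic elements.

The quickest way to separate these is RT-PCR on about 20 dissected brains, with one primer pair specific to the reporter and another for the endogenous transcript. If the reporter gives roughly 25%, the problem is at the protein, compartment or detection level, so check the reading frame if staining fails in somata too. If it is much lower, test the endogenous transcript in sorted Kenyon cells before blaming the construct. Your fallback is exon-specific in situ hybridization or a color-swapped reporter, which shows whether the weak lobe signal follows the exon or the color.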